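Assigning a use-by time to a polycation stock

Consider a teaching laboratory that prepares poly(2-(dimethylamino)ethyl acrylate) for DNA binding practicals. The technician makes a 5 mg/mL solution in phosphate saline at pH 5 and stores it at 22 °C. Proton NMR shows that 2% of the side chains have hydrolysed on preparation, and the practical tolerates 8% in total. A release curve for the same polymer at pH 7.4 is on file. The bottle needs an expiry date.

Acid protects this polymer far less than hydroxide concentration suggests. Moving from pH 7.4 to 5 slows the brisk first phase approximately sevenfold and the slower second phase approximately twentyfold, rather than 250-fold. Expiry must therefore be calculated from rates at the storage pH. Here the available budget is ln(0.98/0.92) = 0.063. Dividing by the initial rate, provisionally 0.016 per day, gives nearly four days. A later date requires measuring both phases in this stock. With early rate k1 lasting until t1, and later rate k2, the limit becomes t1 + (0.063 − k1·t1)/k2.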